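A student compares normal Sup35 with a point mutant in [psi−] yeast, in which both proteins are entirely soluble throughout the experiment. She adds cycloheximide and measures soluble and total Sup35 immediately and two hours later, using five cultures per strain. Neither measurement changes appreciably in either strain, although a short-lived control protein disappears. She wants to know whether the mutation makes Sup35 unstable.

**When could a steady soluble signal conceal something?**

It can do so in weak [PSI+] cells, where aggregates keep capturing monomer after translation stops. Extra release may then merely cancel the fall seen in wild type.

**Does that apply here?**

It does not, because her cells contain no Sup35 aggregates to capture or release protein.

**How should she analyze the data?**

She should divide each final signal by its starting signal and compare the strains as usual. Ratios near 1 mean that neither protein is detectably degraded within two hours.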